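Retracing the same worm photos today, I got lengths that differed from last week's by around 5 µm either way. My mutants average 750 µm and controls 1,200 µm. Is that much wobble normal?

Yes, that is normal, and it is very good repeatability for hand tracing. Five micrometres is about 0.7% of your mutant length and 0.4% of your control length, while the 450 µm gap between them is 90 times larger. Because the differences go both ways, there is also no sign that your tracing has drifted since last week.

At typical whole-worm magnifications, 5 µm is only one to a few pixels, which you can easily gain or lose in deciding where the tail ends. Worms of the same genotype and age usually differ by tens of micrometres, so tracing adds very little to your overall spread. Keep last week's measurements, and don't count the retraces as extra animals.

For the next batch, I would trace exactly as you have been and keep to these habits:

1. Match the ages, for example by picking L4s and imaging them 24 hours later on well-fed plates at the same temperature. A few hours of growth changes length more than your tracing error does.
2. Use the same magnification and check the scale against a stage micrometer, since retracing cannot reveal a calibration error.
3. Follow the midline between the same head and tail landmarks each time, with the genotype hidden in the file names.
4. Measure around 20 to 30 worms per genotype in each of three independent experiments, with controls alongside. New animals will tell you more than further retracing.

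Save today's duplicate measurements, because the mean absolute difference between the two sessions gives you a repeatability figure for your methods section.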